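On a quick reading, I'd have taken a spreading oomycete mat for a well-fed one. But these filamentous microbes go on growing in still broth when its free amino acids are almost gone. Only assaying the broth exposes the shortage.

Mouse B cells mislead too. Briefly deprived of serum, they switch normally to IgG1 antibodies but poorly to IgE, because the serum's glucocorticoid hormones have gone with it. In each case, one healthy sign covers for an absent supply.

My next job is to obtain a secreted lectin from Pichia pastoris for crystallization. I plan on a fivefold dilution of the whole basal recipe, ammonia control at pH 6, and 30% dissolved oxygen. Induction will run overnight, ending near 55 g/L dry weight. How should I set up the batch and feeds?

My healthy signs would be biomass and pH. My serum is the phosphoric acid, whose neutralization brings ammonium along. Diluted, it provides starting nitrogen for only about 12 g/L of cells, and the controller senses nothing but acidity. Such cultures can abruptly digest all their product, possibly from nitrogen starvation, and I'd blame my construct.

With mats, I could assay and harvest accordingly. Here the morning sample might follow an irreversible loss. So I'll add 5 g/L ammonium chloride before titrating with ammonia, gaining nearly 100 mM ammonium. For the first run, I'll also measure ammonium every few hours from the glycerol feed onward, and top up early if it heads toward zero.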